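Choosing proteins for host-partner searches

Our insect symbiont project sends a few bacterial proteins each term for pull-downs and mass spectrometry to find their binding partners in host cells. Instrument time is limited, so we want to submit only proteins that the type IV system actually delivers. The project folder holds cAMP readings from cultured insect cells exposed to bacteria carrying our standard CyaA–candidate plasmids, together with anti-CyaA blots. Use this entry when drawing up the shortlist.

1. **Test candidate–CyaA as well as CyaA–candidate before dropping any protein.** Our standard plasmid leaves the C-terminus free because most signals lie there. Nevertheless, certain substrates enter cells efficiently only with the reporter at their C-terminus, and a shortlist based on one plasmid would lose them. A protein that already has a controlled positive can go straight through.

2. **Make a matched pair for each protein.** Keep the backbone and promoter identical so that only placement changes, and allow a stop codon only at the fusion's end so that both parts are translated. Family members each need a pair, because a common domain does not guarantee a common preference.

3. **Spend the cloning budget on pairs and controls first.** You need CyaA alone and an established substrate in its proven arrangement. Signal-mapping deletions can wait, as they reveal nothing in an undeliverable fusion.

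4. **Blot each fusion, then run it in wild-type and secretion-mutant strains.** The mutant tests the route of entry. The blot shows only that the protein is made, and an abundant fusion may still have a hidden signal or poor chaperone binding.

5. **Measure background locally.** Use unexposed cells and the CyaA-only strain, since baseline cAMP varies between setups.

6. **Shortlist a protein if either fusion passes.** Passing means repeatedly exceeding background, with a clear reduction in the mutant. Never average the pair, because a failed fusion can conceal a successful one.

7. **Word exclusions carefully.** A lone negative is "inconclusive" and goes back for cloning. Two expressed negatives are "translocation not detected", with orientations and time points attached. Reporters can disagree, so accept negatives only when the positive control was secretion-dependent in that assay.

Opposite preferences are documented for very few proteins, so log both outcomes to learn how much they matter here. Do not infer the signal's position from the successful fusion, as that requires mapping.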